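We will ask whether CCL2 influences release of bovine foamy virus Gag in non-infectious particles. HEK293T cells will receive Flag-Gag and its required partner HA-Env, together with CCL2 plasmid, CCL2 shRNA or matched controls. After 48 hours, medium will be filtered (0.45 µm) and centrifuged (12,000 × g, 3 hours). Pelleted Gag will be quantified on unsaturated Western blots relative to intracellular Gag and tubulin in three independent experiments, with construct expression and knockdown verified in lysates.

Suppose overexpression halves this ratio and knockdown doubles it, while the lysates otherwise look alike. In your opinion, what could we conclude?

Foamy virus Gag lacks the membrane-targeting signal that lets most retroviral Gag proteins bud alone, and it relies on Env for export. Pelleted Gag relative to cellular Gag therefore measures the efficiency of Env-dependent particle release.

Env can also bud by itself, which raises the question of whether its particles distort the measurement. To do so directly, they would have to contribute to the quantified band, but Env-only particles contain no Flag-Gag. Every group also receives the same Env construct, and the lysates show comparable expression, so unequal Env supply is not a reasonable explanation.

You could conclude that CCL2 restrains the release of Gag-containing particles from HEK293T cells. Overexpression halves release, while the doubling after knockdown indicates that endogenous CCL2 already limits it. Opposite effects from the two manipulations, consistent across three experiments with unchanged intracellular Gag, argue well against altered Gag production or a quirk of one construct. Which step of assembly or exit CCL2 affects is the natural next question.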